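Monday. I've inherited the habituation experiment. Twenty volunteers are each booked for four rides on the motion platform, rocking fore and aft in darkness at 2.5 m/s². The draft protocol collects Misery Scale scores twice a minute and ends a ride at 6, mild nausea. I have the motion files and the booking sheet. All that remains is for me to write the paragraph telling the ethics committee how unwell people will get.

Most people would start by writing "mild nausea at worst", since vomiting is four points further on. I can't promise that. Those points can pass within 30 seconds, even after scores have levelled off. Across repeated rides I should expect roughly a quarter to retch or vomit, so 20 × 0.25 gives five people. Either I put that in the consent form and prepare for it, or we stop at the first score of 5 or above. The estimate is shaky and the earlier stop unproven, so I'll pilot it, watching riders afterwards too.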